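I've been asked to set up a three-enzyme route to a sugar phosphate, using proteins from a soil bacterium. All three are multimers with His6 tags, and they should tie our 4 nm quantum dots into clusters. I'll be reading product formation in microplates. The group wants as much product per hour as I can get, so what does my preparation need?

Flux from these clusters can depend on their assembly history, even with identical ingredients. For E. coli glycolytic enzymes on nanoplatelets, following the pathway during addition beats premixing, and reversing it does worse. My usual master mix might therefore cost me output. My enzymes are different, and results vary from lab to lab, so I'll check as I go.

Dot concentration can make a severalfold difference, so I'll titrate that at fixed enzyme levels, with ratios simulated from on-particle kinetics.

Dots of this size benefit from portioning, so I'll divide them into thirds. Into buffer go one third and the first enzyme, followed by gentle mixing and a 10-minute pause. The second and third enzymes each follow their own portion. Everything then rests for 3 hours at 4 °C under foil before getting substrate and cofactors. I'll keep plate shaking brief.

Alongside, I'll run matched premixed, backward and unportioned forward assemblies, making each version three separate times, plus free enzymes. I'll give up the master mix for any ordered version that beats it beyond my preparation scatter.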